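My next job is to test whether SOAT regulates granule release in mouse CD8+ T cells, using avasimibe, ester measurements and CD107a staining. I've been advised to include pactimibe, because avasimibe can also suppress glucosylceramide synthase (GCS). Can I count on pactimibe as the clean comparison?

In activated human CD4+ cells, yes: it lowers esters without detectable GCS suppression. For mouse CD8+ cells, I'll use it and check. I'll match ester depletion at non-toxic doses, then measure plasma membrane hexosylceramide and ceramide under both drugs.

If hexosylceramide drops, I'll add eliglustat, since PDMP isn't selective. If only ceramide climbs, I'll knock out SOAT and assay GCS. If pactimibe leaves both lipids and GCS activity alone, I'll trust it as my comparator and favour SOAT when it alone reproduces avasimibe's effect.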